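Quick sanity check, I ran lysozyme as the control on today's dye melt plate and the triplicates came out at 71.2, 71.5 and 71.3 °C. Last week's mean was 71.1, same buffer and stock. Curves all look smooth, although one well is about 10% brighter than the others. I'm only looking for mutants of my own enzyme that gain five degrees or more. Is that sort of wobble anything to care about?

No, that's a well-behaved control. Your triplicates span 0.3 °C, and their mean of 71.3 °C is only about 0.2 °C above last week's. Both are normal for a dye melt and tiny beside a five degree gain.

The brighter well is fine too. A 10% difference usually comes from pipetting or well-to-well optics, and Tm depends on where the transition falls rather than its height, so keep that well in.

Carry on with the screen, comparing mutants with your wild-type enzyme on the same plate, since its scatter may differ from lysozyme's. I'd only investigate if the control moved by about a degree or its curves changed shape.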